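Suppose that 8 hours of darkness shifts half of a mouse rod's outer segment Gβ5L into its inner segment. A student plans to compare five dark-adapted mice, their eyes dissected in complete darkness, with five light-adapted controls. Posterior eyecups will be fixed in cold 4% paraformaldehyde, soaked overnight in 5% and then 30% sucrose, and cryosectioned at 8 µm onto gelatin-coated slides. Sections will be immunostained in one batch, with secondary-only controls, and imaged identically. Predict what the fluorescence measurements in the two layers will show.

I'll follow the protein from the living rod, where half the outer segment pool has already moved inward. Could it return before it is fixed? Dissection in darkness removes the trigger, and an open eyecup lets fixative reach the thin retina quickly, while cold slows transport. With the vial kept dark during fixation, I expect little reversal.

Next, the protein could leave with broken outer segments during dissection or cutting. However, the eyecup keeps them supported against the pigment epithelium, sucrose limits freezing damage, and gelatin holds the sections down. To mimic this effect, roughly half the outer segment material would have to vanish selectively from the dark group. Dissecting in darkness is more awkward, but damage on that scale would be obvious as a torn or thinned layer, and it would not brighten the inner segments. Occasional local tears should not change the answer.

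Could the relocated protein wash out during the sucrose soaks or staining, particularly if it has left its membrane anchor? By then it has been crosslinked to its neighbours, and formaldehyde routinely retains even soluble proteins. I see no reason for a large selective loss. What remains becomes fluorescence under shared staining and imaging conditions, although the two layers differ in volume and antibody access, so equal amounts of protein need not give equal brightness.

I predict that dark-adapted mice will show roughly half the background-subtracted outer segment fluorescence of the light-adapted controls, together with a clear increase in the inner segments. The inner-to-outer ratio will rise, and the signal integrated over both layers should stay roughly constant. The fold increase in the inner segment depends on its starting share: as an illustration, an outer-to-inner split of 80:20 in the light would become about 40:60 in the dark.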